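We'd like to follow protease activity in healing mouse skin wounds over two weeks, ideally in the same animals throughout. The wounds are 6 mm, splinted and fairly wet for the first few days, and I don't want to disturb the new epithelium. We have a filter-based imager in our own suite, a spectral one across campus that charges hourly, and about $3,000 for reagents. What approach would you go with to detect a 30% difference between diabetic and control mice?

I'd use your own imager with an intravenous near-infrared activatable probe such as MMPSense 750 FAST, which avoids touching the wound or losing probe in exudate.

- Give about 2 nmol per mouse on days 3, 7 and 14, imaging beforehand for residual signal and at a fixed 12 to 24 hours afterward.
- Get a quote first. With 20 to 25% variability, you need roughly 8 to 12 mice per group, and three doses each may exceed $3,000. Cut time points before animals.
- Use alfalfa-free chow and consistent transparent dressings, and normalize to nearby skin, remembering that diabetes can alter probe delivery.

Pilot two mice per group, paying for spectral imaging only if autofluorescence dominates. Gelatin zymography of fluid from early dressings is a cheap cross-check or fallback.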